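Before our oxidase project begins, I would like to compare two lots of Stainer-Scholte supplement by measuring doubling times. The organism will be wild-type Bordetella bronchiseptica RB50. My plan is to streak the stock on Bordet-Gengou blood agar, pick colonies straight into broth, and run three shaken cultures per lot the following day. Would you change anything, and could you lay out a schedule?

Your route is fine. Transfer from blood agar into this broth can fail for a mutant whose only cytochrome oxidase is Cta1, and that strain needs an intervening passage on Stainer-Scholte agar. You are using wild-type RB50, which starts readily from blood agar, so you can pick directly into broth.

1. On the first day, streak the stock on Bordet-Gengou agar containing 6% defibrinated sheep blood. Incubate at 37°C for about 48 hours.

2. Prepare one batch of basal broth, divide it, and add one supplement lot to each portion. Using a common base keeps other medium differences out of the comparison. Save some of each as a blank and a sterility control.

3. On the third day, check that the plate looks pure and inoculate three separate starters. Use the same supplement lot for all three, and shake them for 18 hours at 37°C.

4. The next morning, divide each starter in two, pellet the cells, and resuspend one half in each test medium. Adjust to an OD600 of 0.1. You now have three pairs of cultures, each pair sharing a starter.

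5. Shake all six at 37°C in identical flasks with equal volumes, so that aeration is comparable. Read OD600 about hourly, diluting any sample that exceeds the linear range of your instrument.

6. Subtract the blank and plot the natural logarithm of OD600 against time. Fit the straight portion for each flask, and calculate doubling time as ln(2) divided by the slope.

7. Compare the lots within each pair, and judge the differences against a tolerance chosen before the run.

Book the shaker for the third and fourth days, and go ahead with direct transfer as you planned.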